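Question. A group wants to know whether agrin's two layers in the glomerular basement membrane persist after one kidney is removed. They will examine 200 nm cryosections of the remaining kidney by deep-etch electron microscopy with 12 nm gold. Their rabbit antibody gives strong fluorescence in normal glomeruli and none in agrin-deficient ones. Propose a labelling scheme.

Model answer. Specificity is the obvious concern, but the agrin-deficient tissue answers it. However, the target is embedded, and signal from embedded targets reflects permeability as well as amount. Gently isolated leaf hairs stay pale after brief pectin staining, probably because dye is slow to cross their intact walls.

The matrix probably holds back large gold conjugates too. A gold secondary can label agrin so thinly that surviving layers would be missed, even where fluorescence succeeds.

The group should therefore insert an unconjugated bridge. They should block with 2% IgG-free BSA, apply the primary overnight at 4°C, and try plain goat anti-rabbit for two to three hours. Gold anti-goat follows at about 1:15 for two hours, with washes after every layer. The bridge should be titrated on normal kidney against no-primary and no-bridge controls.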